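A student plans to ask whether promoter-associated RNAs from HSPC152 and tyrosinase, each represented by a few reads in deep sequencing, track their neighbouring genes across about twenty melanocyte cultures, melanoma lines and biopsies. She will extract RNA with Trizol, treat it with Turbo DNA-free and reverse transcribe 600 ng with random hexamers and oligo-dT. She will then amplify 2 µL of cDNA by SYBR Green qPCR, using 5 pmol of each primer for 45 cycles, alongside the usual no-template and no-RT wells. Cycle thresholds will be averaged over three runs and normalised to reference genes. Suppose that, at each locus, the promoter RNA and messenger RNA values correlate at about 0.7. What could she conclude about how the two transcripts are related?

Let's start with what makes the fluorescence. Scarce targets and 45 cycles invite primer dimers, but those should also appear in the no-template wells, while residual genomic DNA would appear in the no-RT wells. To explain a correlation of 0.7, stray products would have to dominate the signal and follow the neighbouring messenger at both loci. That is unlikely if the controls are clean and the melt curves show the expected product.

Next, we divide both transcripts by the same reference genes. Any reference error, say between biopsies and cultures, moves both values together and does not cancel in a correlation. To create 0.7 from nothing, its standard deviation would need to be about 1.5 times each transcript's own. That is implausible for tyrosinase, which can span orders of magnitude across such samples. HSPC152 probably varies less, but fixed RNA input and several references limit the error, and we can check it against the raw cycle thresholds.

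Finally, our priming copies either strand, and a short amplicon does not reveal a transcript's ends. Some signal could come from messenger precursors starting upstream. This matters for calling the RNA a separate molecule, which would need strand-specific reverse transcription and end mapping.

She can reasonably conclude that promoter-region RNA tracks its neighbouring messenger at both loci, with roughly half the variance shared. Common promoter activity is the simplest explanation. The correlation does not show that either RNA regulates the other, which would require perturbing one and measuring the other.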